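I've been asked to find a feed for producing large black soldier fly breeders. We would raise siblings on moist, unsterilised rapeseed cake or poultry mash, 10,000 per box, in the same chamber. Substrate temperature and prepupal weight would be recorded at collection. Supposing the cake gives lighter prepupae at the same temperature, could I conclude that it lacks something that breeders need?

What bothers me is that weight sums up the whole larval life, while the temperature describes one moment. When a disturbance clears as an experiment runs on, the last sample understates it. I remember this from induced gene deletion in mouse testes: cells that lose an essential protein die off, so late tissue is dominated by unaffected cells and the deletion looks inefficient.

Here it is heat that would disappear. The cake could ferment, overheat the larvae and cool again, and I would go hunting for a deficiency that might not exist. How much weight heat would cost is unknown.

So I couldn't conclude that. Feeds in one chamber self-heat at different times, and can end alike after being over 20 °C apart. I'll record every box's core daily from setup, check the edges, and note where the larvae gather. I'll also weigh samples daily to see whether growth slows during or after a peak. If the curves differ, both heat and nutrition stay in my report.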